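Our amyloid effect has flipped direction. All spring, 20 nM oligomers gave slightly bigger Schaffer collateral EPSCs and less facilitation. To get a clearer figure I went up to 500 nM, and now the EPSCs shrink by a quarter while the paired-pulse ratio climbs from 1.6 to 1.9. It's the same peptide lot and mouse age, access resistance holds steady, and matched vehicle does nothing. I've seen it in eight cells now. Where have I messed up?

You probably haven't messed up. Amyloid β can enhance release at low concentrations and depress transmission at higher ones, and a 25-fold jump could easily cross between the two. Smaller EPSCs with more facilitation suggest reduced release probability, the mirror image of your spring result. Eight cells with steady access and a clean vehicle make that believable, provided they come from several mice.

The main alternative is that the peptide changed along with the dose. Aggregation depends on concentration and storage time, so the same lot can yield different species. Less likely, something in the slices or ACSF has drifted since spring, which you can check by comparing baseline paired-pulse ratios between the two periods.

The quickest test is to interleave vehicle, 20 nM and 500 nM from one fresh preparation, using separate slices from the same animals. If 20 nM still enhances while 500 nM depresses, the reversal depends on dose. If 20 nM now depresses or does nothing, suspect the preparation, and remake it from an unopened aliquot following your spring protocol exactly. Size exclusion chromatography will help compare preparations if the discrepancy persists.

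Assuming it holds, add 100 nM and perhaps 2 nM to map the curve. Use one concentration per slice, since washout is often incomplete and cumulative dosing confuses concentration with exposure time. Keep the delay from dilution to application fixed, and use low-binding tubes, because adsorption matters most at the low end. You can also calculate 1/CV² from your existing sweeps, which should rise at 20 nM and fall at 500 nM if both effects are presynaptic.

For a clearer figure of the original enhancement, stay at 20 nM and add animals, or lower calcium to about 1.5 mM in a separate series to give release more room to rise. Keep the 500 nM data, though, because a biphasic curve may well be the better figure.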